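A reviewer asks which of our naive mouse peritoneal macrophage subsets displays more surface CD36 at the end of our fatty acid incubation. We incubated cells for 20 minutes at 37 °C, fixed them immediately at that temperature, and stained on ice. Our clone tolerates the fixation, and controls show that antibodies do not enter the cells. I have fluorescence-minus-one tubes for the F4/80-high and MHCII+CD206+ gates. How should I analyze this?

Compare the surface signals in the ordinary way. Trouble arises when cells kept cold are used to predict warm uptake. MHCII+CD206+ cells then look dim despite greater BODIPY C16 uptake, CPT1A, mitochondrial potential and Cd36/Pparg expression, and the CD36 they can gain on warming goes unseen.

You fixed after warming, so any gain is already captured, and surface display is exactly what the reviewer wants. Subtract each gate's control median from its CD36 median, run a paired comparison across mice, and report the result as surface CD36 per cell at 20 minutes.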